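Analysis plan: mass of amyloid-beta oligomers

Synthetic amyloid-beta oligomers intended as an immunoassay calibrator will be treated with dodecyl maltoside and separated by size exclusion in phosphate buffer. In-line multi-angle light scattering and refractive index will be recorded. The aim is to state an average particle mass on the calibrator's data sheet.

We will first inject detergent alone at the sample's concentration. Any scattering peak it reproduces will not be assigned to peptide. With some detergent-treated prions from late-disease rodent brain, large particles elute near albumin, where micelles can overwhelm their scattering. Laboratories report differing results, and whether amyloid-beta behaves similarly needs testing here.

We will therefore also sediment the load and collected peak through velocity gradients alongside 15–665 kDa standards. The data sheet will carry a scattering mass only if the blank lacks that peak and sedimentation supports the value.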